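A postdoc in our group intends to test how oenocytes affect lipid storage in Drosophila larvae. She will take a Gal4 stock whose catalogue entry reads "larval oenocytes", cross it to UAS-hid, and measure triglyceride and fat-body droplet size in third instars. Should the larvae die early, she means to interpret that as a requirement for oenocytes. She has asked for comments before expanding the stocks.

The weak point is her reliance on the catalogue entry. Among salivary gland drivers, AB1-, C147-, T155- and 34B-Gal4 all leave no surviving larvae with hid. That looks like proof of an essential organ, yet third-chromosome hsp70-Gal4, without heat shock, produces larvae with no detectable glands that can pupariate. If the four lines kill by acting in additional tissues, an oenocyte line could do the same, or could damage the fat body and distort her lipid measurements.

She should run two small crosses, with about 50 hatchlings each at 25°C. The first, to UAS-GFP.nls alone, will show whether nuclei outside the oenocytes are labelled at any instar. Leaving hid out is essential here, as it can remove the very cells she is looking for. The second, to UAS-hid with the reporter, will show when the oenocytes disappear and how many larvae reach her sampling stage.

Unheated hsp70-Gal4 targets salivary glands, so her fallback must be another oenocyte line. I recommend starting the lipid assays once expression is confined, oenocytes are absent and enough larvae survive. If all die, she should test a second driver before claiming a requirement.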